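The liposomes I've been reading about may need cholesterol added to their membranes, to make them less permeable. Each houses a gene whose enzyme helps make a nucleotide needed to copy it. Useless genes get copied too, probably on nucleotide escaping from productive neighbours, so good and bad enzymes look more alike.

I take from this that a signal shared through the liquid can flatten the very difference one hopes to measure.

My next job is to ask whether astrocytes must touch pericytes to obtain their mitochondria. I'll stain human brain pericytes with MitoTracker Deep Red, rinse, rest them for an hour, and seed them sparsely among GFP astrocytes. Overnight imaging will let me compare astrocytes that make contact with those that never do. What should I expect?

My pericytes are the productive vesicles, and the untouched astrocytes are the freeloaders. Donors so recently stained still release dye, so I expect both groups to gain fluorescence. I could wrongly decide that mitochondria travel without contact.

I can't redesign a pericyte's membrane, but I can let the loose dye leave beforehand, which takes about a day. I'll stain the day before, rinse with PBS, wash five times, and rest the attached cells for 24 hours in dye-free medium. I'll wash twice more after harvest. Astrocytes given filtered medium, conditioned overnight by these donors, should then stay dark, and I'll verify that before comparing the groups.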